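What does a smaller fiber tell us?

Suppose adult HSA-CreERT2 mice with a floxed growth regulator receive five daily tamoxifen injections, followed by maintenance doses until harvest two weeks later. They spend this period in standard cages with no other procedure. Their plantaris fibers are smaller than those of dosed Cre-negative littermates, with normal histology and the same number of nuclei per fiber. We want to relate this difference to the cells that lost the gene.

First establish which cells had an active HSA promoter while tamoxifen was present, because induced deletion requires both.

Existing fibers always qualify. Quiescent satellite cells do not, but their progeny switch the promoter on as they differentiate. Dosing during overload or injury may therefore delete the gene before those cells fuse, mixing a progenitor defect into the fiber phenotype. Such experiments call for ending tamoxifen beforehand and measuring the expression that fusion restores.

Now count nuclei. A fiber starting with N0 nuclei, recombined at efficiency e, has e × N0 recombined nuclei. If intact newcomers raise the total to N1, the unrecombined fraction becomes 1 − e × N0/N1.

These mice had no overload or injury, and their muscles show no regeneration. There is essentially no differentiating population to recombine, and N1 equals N0, so the fraction reduces to 1 − e. The maintenance doses therefore leave specificity intact. Confirm deletion, compare mean fiber area per mouse, and attribute the difference to gene loss in existing fibers.

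Laboratories differ on progenitor recombination, so assay sorted myogenic cells if you later introduce overload.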